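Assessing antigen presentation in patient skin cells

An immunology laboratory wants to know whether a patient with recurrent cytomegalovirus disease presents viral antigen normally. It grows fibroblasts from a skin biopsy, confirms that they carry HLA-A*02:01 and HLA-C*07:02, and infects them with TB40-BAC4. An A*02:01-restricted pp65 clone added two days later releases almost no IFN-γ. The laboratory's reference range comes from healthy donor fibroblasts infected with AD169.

The usual approach compares the patient with the reference range, but here that could diagnose a defect in normal cells. Healthy fibroblasts can also go unrecognized when this clone is introduced 48 hours after TB40-BAC4, even following IFN-γ pretreatment. Although US2, US3 and US6 are missing, US11 apparently suffices. AD169 probably stays visible because it supplies far more pp65.

Repeat the assay beside healthy fibroblasts sharing both allotypes. For each line, include both strains, uninfected cells and peptide-loaded cells, and read TB40-BAC4 supernatants neat. Compare lines using (infected − uninfected) / (peptide-loaded − uninfected). Add an HLA-C*07:02-restricted IE-1 clone, whose recognition largely survives US11, and stain for IE-1 if both clones detect only peptide. When controls work and both lines lack the pp65 response, its absence is no evidence of a patient defect.

This pattern is not seen in every laboratory, and engineered T cells in continuous co-culture can detect clinical-like virus. Check timing, dose and effectors separately on healthy cells before using more biopsy material.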